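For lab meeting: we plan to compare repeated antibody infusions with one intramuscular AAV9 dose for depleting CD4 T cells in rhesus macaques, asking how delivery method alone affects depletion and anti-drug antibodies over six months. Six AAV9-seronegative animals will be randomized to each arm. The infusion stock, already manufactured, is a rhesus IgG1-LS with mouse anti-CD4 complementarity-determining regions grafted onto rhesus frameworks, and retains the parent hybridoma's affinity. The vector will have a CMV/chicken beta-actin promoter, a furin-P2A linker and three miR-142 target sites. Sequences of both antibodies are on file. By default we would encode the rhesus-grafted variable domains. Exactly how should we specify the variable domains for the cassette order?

The comparison is meant to isolate delivery, so the vector should produce the same antibody as the infusion. The stock is already manufactured, which fixes the reference sequence.

Encoding the parental mouse variable domains would introduce foreign frameworks into only one arm, confounding anti-drug antibodies and, through clearance, depletion. There is no binding advantage to offset this, since the graft retains the parent's affinity. The mouse complementarity-determining regions may still provoke a response, but they are shared by both arms. Making the vector version more rhesus-like would create a mismatch of its own.

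The cassette elements could also alter the product. P2A leaves a peptide on the upstream chain and a proline on the downstream one. With the heavy chain first, furin cleavage and carboxypeptidase trimming remove most of the former, while the proline leaves with the light chain's signal peptide. Neither requires changing a variable domain, provided each chain has its own properly joined signal peptide. Any incomplete trimming affects the constant-region terminus.

The miR-142 sites suppress expression in hematopoietic cells, including antigen-presenting cells, and may reduce anti-drug antibodies. They lie in the untranslated region and leave the protein unchanged. Like muscle glycosylation, sustained exposure and innate sensing of the vector, they are part of the delivery method under test, so the result will describe this particular vector against infusion. None of these effects would be corrected by choosing different variable domains.

The default therefore carries little risk of introducing a sequence confound and should go ahead. The order should specify the rhesus-grafted VH and VL exactly as recorded for the manufactured stock, amino acid for amino acid, including any framework back-mutations, joined to the same rhesus IgG1-LS and light-chain constant regions. Synonymous codon changes are acceptable.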